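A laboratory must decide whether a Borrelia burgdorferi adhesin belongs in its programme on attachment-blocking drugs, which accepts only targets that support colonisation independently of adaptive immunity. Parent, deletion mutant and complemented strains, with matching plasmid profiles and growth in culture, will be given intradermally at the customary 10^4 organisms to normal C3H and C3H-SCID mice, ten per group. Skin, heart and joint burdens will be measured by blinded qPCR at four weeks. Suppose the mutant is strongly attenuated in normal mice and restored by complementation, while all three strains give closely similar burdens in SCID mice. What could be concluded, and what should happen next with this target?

Complementation and matching plasmid profiles make a secondary genetic defect unlikely, and equal growth in culture argues against general sickness. With blinded qPCR and ten mice per group, I would believe that the adhesin matters in normal mice. The programme's decision, though, rests on the lack of a difference in SCID mice.

Those animals lack functional B and T cells, as intended, but that also changes where the infection sits on its growth curve. Without antibody-driven control, spirochaetes reach high burdens and can level off at whatever the tissues and innate defences allow. An inoculum of 10^4 is also well above the dose usually needed for a virulent strain to establish infection. A mutant that attached poorly, and founded its infection with a hundredth as many organisms, might still infect every mouse and catch up by four weeks. Sampling three tissues does not protect me, since all three could have plateaued.

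So I have two readings. The adhesin may chiefly help the organism survive adaptive immunity. Alternatively, it may support early colonisation regardless of immunity, with the delayed mutant being caught by antibodies in normal mice and given time to recover in SCID mice. Both predict the stated result, and they lead to opposite decisions. I can conclude only that the adhesin is unnecessary for reaching normal four-week burdens in SCID mice at this dose.

Separating them requires conditions in which a colonisation defect can still show. I would titrate all three strains in SCID mice from about ten to 10^4 organisms, measuring the fraction infected and tissue burdens at around one to two weeks, while the parent is still expanding. If the mutant needs a substantially higher dose or colonises tissues more slowly, and complementation repairs this, the adhesin meets the programme's criterion. If it matches the parent even at limiting doses and early sampling, I would exclude it as probably acting through adaptive immune evasion.

For now I would keep the target undecided and run that SCID titration before committing any drug work to it.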